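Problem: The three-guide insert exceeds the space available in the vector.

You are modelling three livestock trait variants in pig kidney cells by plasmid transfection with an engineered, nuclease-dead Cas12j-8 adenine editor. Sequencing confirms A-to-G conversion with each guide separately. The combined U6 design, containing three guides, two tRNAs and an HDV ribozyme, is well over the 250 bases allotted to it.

Remove the tRNAs and ribozyme, leaving three repeat-spacer units and a terminator, about 175 bases altogether. Although Cas12j requires RuvC for array processing in vitro, the enhanced dead editor works about as well from such arrays as from individual guides in HEK293T cells. Evidence elsewhere is lacking, so test your pig cells in replicate against the pooled single-guide plasmids, matching editor and total guide DNA. Keep the short design if editing is comparable at all three sites. Otherwise, try reordering spacers or restoring the ribozyme before restoring tRNAs.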